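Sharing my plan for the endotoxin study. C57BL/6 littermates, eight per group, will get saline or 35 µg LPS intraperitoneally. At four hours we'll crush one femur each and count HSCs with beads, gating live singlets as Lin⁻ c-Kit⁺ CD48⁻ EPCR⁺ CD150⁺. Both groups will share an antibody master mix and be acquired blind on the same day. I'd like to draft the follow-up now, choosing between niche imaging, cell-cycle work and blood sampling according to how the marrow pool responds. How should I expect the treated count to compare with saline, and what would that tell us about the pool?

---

An HSC is counted only if it stays in the femur, survives preparation and still falls inside the gate. Four hours is too short for quiescent HSCs to divide, so real expansion is unlikely. Some death or egress is possible, though substantial mobilization generally takes longer. Crushing limits differences in release from bone, beads remove the distortion caused by departing neutrophils, and the shared mix and blinding handle technical bias.

The gate is the weaker link. Omitting Sca-1 avoids its inflammatory induction on progenitors, but EPCR has its own vulnerability. It is cleaved from the cell surface by ADAM17, and inflammatory cytokines and thrombin, both generated after LPS, promote that shedding. Cleavage needs no division and can occur well within four hours. An HSC could thus remain alive in the marrow, reach the cytometer and be discarded as EPCR negative. Surface c-Kit can also fall, pushing the count in the same direction. Identical staining cannot correct a change that happened in the mouse.

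The treated count is therefore likely to be lower than saline even if the pool is essentially intact. Confidence in little true expansion is high, while confidence in the apparent drop is moderate, because the extent of shedding on HSCs at this dose is uncertain. A drop alone would not establish depletion or exit, and blood sampling with the same gate could miss the same cells.

Before choosing a follow-up, analyze the same files for absolute Lin⁻ CD48⁻ CD150⁺ counts with a generous c-Kit gate and no EPCR requirement, and compare EPCR intensity within that population. It is less pure, but preserved numbers with dimmer EPCR would point to marker loss. Commit to blood sampling only if that broader population also shrinks.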